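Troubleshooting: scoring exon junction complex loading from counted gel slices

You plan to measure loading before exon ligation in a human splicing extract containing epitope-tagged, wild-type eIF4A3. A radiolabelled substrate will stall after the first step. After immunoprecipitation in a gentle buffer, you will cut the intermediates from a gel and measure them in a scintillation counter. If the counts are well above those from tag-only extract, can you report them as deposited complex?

Likely problem: Those counts can overstate deposition. In gentle buffer, eIF4A3 recovers stalled RNA even when it has no deposition site. Tag-only subtraction leaves this signal in place, since it depends on the bait.

Remedy: Add 1% Empigen BB during binding and to every wash. This removes the site-independent signal, while the deposited eIF4A3–MAGOH–Y14 core still brings down RNA. Omit UV crosslinking, which makes little difference, and keep the bait present throughout splicing.

Check: Prepare the same stalled substrate with a 15-nucleotide first exon, too short for a complex sitting 20–24 nucleotides upstream of the junction. Expect it to come down in gentle buffer and fall to background in Empigen.

Calculation: Count the intermediate from each whole pulldown and from 12% of its input. Recovery is (pulldown − tag-only background) ÷ input signal × 0.12. Some real complexes might wash off too, so run half the reaction in each buffer if yield matters.

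Decision: Report deposition when the full substrate is recovered in Empigen and the short control is not.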